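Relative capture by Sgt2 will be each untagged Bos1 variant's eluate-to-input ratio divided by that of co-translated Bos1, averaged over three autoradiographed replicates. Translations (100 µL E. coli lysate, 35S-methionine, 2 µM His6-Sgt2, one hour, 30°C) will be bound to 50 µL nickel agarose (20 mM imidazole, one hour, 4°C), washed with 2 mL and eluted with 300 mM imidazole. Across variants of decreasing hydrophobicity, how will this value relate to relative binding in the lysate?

The weakest binders will give faint eluate bands, so any substrate recovered independently of Sgt2 would count for most there. Such background adds to the signal and would not cancel on division by Bos1, but to obscure the trend it would have to approach the recovery of the well-bound substrates.

That is unlikely under these conditions. The 2 mL wash is 40 resin volumes, which leaves very little trapped lysate. The substrates are untagged, 20 mM imidazole suppresses weak binding to nickel, and elution with imidazole favours release of His6-Sgt2 and its cargo over material stuck hydrophobically to the beads. Such sticking should also diminish as the anchor becomes less hydrophobic, so the weak binders are the least prone to it. As a rough illustration, 0.5% background against 20% recovery of Bos1 would set a floor near 0.025, too low to disguise a several-fold decline.

The remaining sources of variation are handled by the two ratios. Dividing eluate by input corrects for translation yield and methionine content, and dividing by co-translated Bos1 corrects for resin recovery and handling in the same tube.

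Relative capture will therefore be read as tracking relative binding to Sgt2 in the lysate, starting near 1 for Bos1-like anchors and falling as hydrophobicity decreases. A value of 0.3 will mean that the variant was recovered in Sgt2 complexes about 30% as efficiently as Bos1, and values near zero will indicate little or no stable binding.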